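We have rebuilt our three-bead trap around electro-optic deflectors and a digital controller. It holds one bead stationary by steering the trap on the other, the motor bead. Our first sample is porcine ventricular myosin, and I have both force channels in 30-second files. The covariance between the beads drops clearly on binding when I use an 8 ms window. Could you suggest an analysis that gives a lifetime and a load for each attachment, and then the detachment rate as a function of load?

The usual approach ends an attachment whenever covariance returns to its unbound level. Under isometric feedback, however, covariance can rise for less than about 5 ms while myosin remains bound, so even demanding a full return can cut one attachment into pieces. False endings add to the apparent detachment rate. Early pieces also read too close to zero force, because their baselines are taken under load. Your new hardware applies the same kind of feedback, so plan for this.

1. Fit two Gaussians to each file's covariance values, keeping 8 ms if it is the shortest window that separates them.

2. Mark candidates that travel from the unbound mean to the bound mean and back. Place their edges at the threshold giving the least overlap between the distributions.

3. Before filtering or measuring anything, test every gap. **Join its neighbors only if it lasts less than twice the window, here 16 ms, and motor-bead force never returns to baseline within it.** Take that baseline and its tolerance from the mean and noise of long unbound stretches nearby. Timing alone would also join real rebindings.

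4. Now drop events below the 16 ms dead time. Dropping them earlier would throw away pieces of longer attachments.

5. Average motor-bead force from 2 ms after binding to 2 ms before final release. Subtract the baseline following release, starting about 4 ms later if your loop has relaxed by then.

6. Fit k(F) = k₀ exp(−Fd/kBT), where F is resisting load, d is the distance parameter and kBT is thermal energy. Allow for the cutoff with the lifetime density k exp[−k(t − 0.016 s)].

Overlay joined events on the force trace and report the fraction merged. Scrutinize events near zero force, where the test says little, and remember that slow feedback can hide real release. The gap limit is a working rule, so refit with other limits and without merging.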